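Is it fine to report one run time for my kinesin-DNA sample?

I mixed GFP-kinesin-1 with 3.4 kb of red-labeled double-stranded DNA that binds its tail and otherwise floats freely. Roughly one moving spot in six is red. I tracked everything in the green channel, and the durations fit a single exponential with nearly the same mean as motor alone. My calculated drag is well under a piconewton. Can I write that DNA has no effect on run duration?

Not yet, because five sixths of your runs lack DNA. If the others lasted 50% longer, your pooled mean would rise only about 8%.

An increase of roughly 35-50% is plausible here regardless of drag. Your DNA diffuses around ten times more slowly than the motor, keeping it close after detachment. It can then rebind between frames, so two runs look like one.

Separate the red runs from the green-only runs, fit both with an identical minimum duration, and bootstrap the ratio of means. Make sure bleaching, movie length and microtubule ends would not clip the tail if the mean doubled.

Then use τ_DNA/τ_bare = 1/(1 − p), where p is the probability that DNA converts an escape into a hidden rebinding, assuming short gaps and unchanged intrinsic detachment. Merged runs are still exponential, so fit quality proves nothing here.

The evidence for this explanation is indirect and sparse. Verify equal velocities and no sticking by DNA alone, then see whether shorter DNA reduces the ratio. Report both durations.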